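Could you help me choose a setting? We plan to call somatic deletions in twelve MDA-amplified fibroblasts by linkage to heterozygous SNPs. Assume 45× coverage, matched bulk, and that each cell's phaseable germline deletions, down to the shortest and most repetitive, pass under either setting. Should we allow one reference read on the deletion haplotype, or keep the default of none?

A rule that lets one observation veto a candidate makes me ask which real cases it excludes, since untypical ones can vanish together. Trimming an immunoblot to claudin-23's predicted size, for example, discards the much larger native band, probably a detergent-resistant assembly.

The danger for deletions arises when mismapping or mis-clipping makes their reads look like reference, which can cost about 30% of true events. But alignment treats inherited and somatic deletions alike, so that loss would show in your germline set. On your assumption, even its most awkward members pass. An allowance would therefore admit more amplification chimeras with no loss to repair. Keep the default, and reject candidates with any reference read on the deletion haplotype.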